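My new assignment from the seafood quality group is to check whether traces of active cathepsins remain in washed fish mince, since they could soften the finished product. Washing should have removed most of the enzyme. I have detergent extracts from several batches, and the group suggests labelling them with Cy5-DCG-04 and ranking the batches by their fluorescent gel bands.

I have traces of enzyme amid masses of muscle protein. The probe comes as an ethyl ester, which could label that bulk protein enough to spoil my ranking. Its free acid should be more selective, so base hydrolysis comes first: 100 µM probe, 10 mM NaOH and 10% DMSO, for one hour. It then goes directly into the extracts at 1 µM, with pH 5.5 buffer and DTT. I can't assume the advantage carries over to fish. I'll test one batch with ester and acid, including E-64 controls, and rank using only inhibitor-sensitive signal.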